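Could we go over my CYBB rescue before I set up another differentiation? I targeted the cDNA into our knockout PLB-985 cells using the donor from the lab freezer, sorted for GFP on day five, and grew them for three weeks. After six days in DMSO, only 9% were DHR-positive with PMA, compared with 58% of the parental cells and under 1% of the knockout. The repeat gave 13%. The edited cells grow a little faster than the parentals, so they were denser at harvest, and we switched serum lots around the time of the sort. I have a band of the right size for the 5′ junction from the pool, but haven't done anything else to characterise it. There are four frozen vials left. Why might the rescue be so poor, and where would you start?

Most likely, only a minority of your pool carries a correct knock-in. GFP on day five can come from unintegrated donor or random insertions, especially if it has its own promoter, and a junction band can come from very few cells. Three weeks also lets unedited cells take over. Poor differentiation comes next, since crowding and serum lot both affect it. Third, the freezer donor may have a faulty or weakly expressed cDNA. If GFP has its own promoter just downstream, that can suppress the cDNA at some loci, even with a polyA between them.

Start by checking its map for such a promoter and sequencing the plasmid. Thaw one vial, refreeze some, and see how many cells remain GFP-positive. Then run one small differentiation beside parentals and knockouts, all at 200,000 cells per mL in 1.25% DMSO and the same serum, keeping densities matched. Stain for CD11b and gp91phox with 7D5, and run DHR separately because it overlaps GFP.

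A small, bright gp91phox population among well-differentiated cells suggests a mixed pool, so re-sort and clone, confirming both junctions and copy number. Low CD11b means fixing density or trying the old serum. Uniformly weak gp91phox despite good CD11b points to the donor design. Your existing DHR plots may already help, as a distinct bright peak favours a mixed pool.

If correct clones prove rare, retarget with a verified donor and sort after two weeks. If they express poorly, redesign with any promoter-GFP cassette floxed, compare gp91phox before and after Cre, and add an intron if it stays weak. A 2A-linked GFP would be poor for sorting here, because CYBB is largely silent until differentiation.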